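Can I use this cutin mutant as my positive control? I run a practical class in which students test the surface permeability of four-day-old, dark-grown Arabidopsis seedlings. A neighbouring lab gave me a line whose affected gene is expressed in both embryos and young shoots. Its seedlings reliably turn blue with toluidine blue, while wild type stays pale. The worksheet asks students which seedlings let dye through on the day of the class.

Yes, use it. You would need to stain fully expanded, immature embryos if you were claiming that the barrier was already faulty inside the seed, since seedlings can develop leaks afterwards. Your worksheet asks about permeability on the day of the class, which is exactly what seedling staining measures. Give stratified seeds six hours of light and four dark days. Have students flood both genotypes with 0.05% toluidine blue and 0.4% Tween 20 for one minute, rinse carefully, and read blue shoots as permeable to the dye.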